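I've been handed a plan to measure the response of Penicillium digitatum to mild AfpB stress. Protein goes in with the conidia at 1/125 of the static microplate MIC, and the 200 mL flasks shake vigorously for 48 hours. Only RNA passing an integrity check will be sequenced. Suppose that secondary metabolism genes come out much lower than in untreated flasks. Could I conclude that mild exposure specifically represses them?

Degraded RNA is the usual fear, but the integrity check covers that.

What bothers me is that "mild" is defined in one growth format and asserted of another. Sensitivity can differ between formats, so the same nominal dose may put cells in a very different state.

With AfpB added at inoculation, shaken cultures are far more sensitive than plates, for no known reason. Growth can fail entirely near MIC/60, and at my dose I should expect to lose around 95% of the biomass. I'd be comparing a severely stunted culture with a mature one. Those genes might be low partly because development is delayed, so I couldn't claim either mildness or specific repression.

Before sequencing, I'll define the dose by weight in the actual flasks. I'll run twofold steps from MIC/16 to about MIC/1,000 with an untreated control, keeping medium, inoculum, shaking and harvest time as planned. I'm looking well below MIC/100 for repeatable, modest inhibition, and since no such dose is established, I may have to extend the range. Then I'll confirm the treated-to-control biomass ratio in the cultures that I sequence.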